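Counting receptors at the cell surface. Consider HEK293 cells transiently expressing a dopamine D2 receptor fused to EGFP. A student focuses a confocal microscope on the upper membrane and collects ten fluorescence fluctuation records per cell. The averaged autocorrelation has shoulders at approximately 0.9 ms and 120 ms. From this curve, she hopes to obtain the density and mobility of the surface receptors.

A confocal focus is about 2 µm deep, whereas a membrane is only 10 nm thick. Receptors on intracellular membranes therefore contribute, even when no EGFP is free. Treating their millisecond decay as blinking exaggerates both the dark fraction and the surface density. Instead, fit a weighted sum of surface diffusion, 1/(1 + τ/τslow), and interior diffusion, 1/[(1 + τ/τfast)√(1 + τ/(s²τfast))], with s the calibrated focal aspect ratio. Multiply this sum by a microsecond photophysics factor. Then remeasure with the pinhole twice as wide. A longer τfast supports diffusion, while a steady one means photophysics.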